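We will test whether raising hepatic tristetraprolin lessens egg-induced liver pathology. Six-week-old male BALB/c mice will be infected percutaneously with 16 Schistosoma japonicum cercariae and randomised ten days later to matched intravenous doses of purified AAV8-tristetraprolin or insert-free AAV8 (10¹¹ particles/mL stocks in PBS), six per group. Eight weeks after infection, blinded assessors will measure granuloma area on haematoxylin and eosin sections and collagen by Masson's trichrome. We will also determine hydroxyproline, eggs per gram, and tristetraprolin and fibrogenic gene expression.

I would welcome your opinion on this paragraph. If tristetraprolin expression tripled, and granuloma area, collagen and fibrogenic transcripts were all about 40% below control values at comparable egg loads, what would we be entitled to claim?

My first question is whether the vector could change the pathology by itself. AAV can stimulate innate and capsid-directed immunity, which might in principle shift the type 2 response around eggs. But both groups receive the same purified capsid at the same dose, and a typical 0.1–0.2 mL injection would deliver roughly 1–2 × 10¹⁰ particles, a modest dose for a mouse. Egg laying begins about two weeks after injection, well after the acute innate response should have subsided. A vector effect would have to differ substantially between the preparations to explain a 40% reduction, which seems unlikely.

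I also wonder whether the treated mice could simply have had lighter infections, since 16 cercariae yield only a few worm pairs. Comparable eggs per gram largely answers that. Measuring granulomas around single eggs of similar maturity would keep egg clustering from affecting the area comparison, and hydroxyproline provides a collagen check independent of section sampling.

Then I consider where the protein acts. AAV8 mainly transduces hepatocytes, so tripled expression in whole liver would not show that tristetraprolin rose in stellate cells or macrophages. Lower fibrogenic transcripts could reflect fewer activated stellate cells, without direct degradation of those messages. This limits the mechanism I could propose, but the stated question concerns hepatic tristetraprolin and is unaffected.

I think the design is sound, and you could claim that AAV8-mediated elevation of hepatic tristetraprolin, begun before egg deposition, reduced granuloma size and fibrosis by about 40% at eight weeks in male BALB/c mice, relative to control vector and without a detectable reduction in egg burden. Reversal of established fibrosis, the responsible cell type and the direct RNA targets would each need further experiments.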